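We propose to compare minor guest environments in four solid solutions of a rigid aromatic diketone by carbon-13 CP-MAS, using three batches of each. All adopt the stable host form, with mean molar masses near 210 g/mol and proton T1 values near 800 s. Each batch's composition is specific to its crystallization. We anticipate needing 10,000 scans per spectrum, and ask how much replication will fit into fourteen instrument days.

Review. The replication depends on the idle time between scans. Wherever a weak response needs thousands of repetitions, the recovery period is paid thousands of times and dominates the budget. At 1.3 times T1, one of these spectra takes about 120 days. Dropping replicates would not save the project, and cutting scans would hide the environments being compared.

I suggest a pilot of solvent-free paramagnetic doping, which avoids regrowing the batches. Milling with copper(II) chloride can take an aromatic amide's T1 from beyond 1000 s to near 1 s without a change of polymorph, probably by way of spin diffusion. Whether a diketone responds as well is unknown.

Ball-mill 100 mg with 1.0 mg of anhydrous CuCl2, roughly 1.6 mol%, at 30 Hz for 30 minutes. Compare diffraction before and after, including peak positions, which track guest content. Measure T1, and if it remains long, try more milling or copper and recheck structure and linewidths. Even 5 s would fit all twelve spectra into about nine days, so fix the replicate number after that measurement.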